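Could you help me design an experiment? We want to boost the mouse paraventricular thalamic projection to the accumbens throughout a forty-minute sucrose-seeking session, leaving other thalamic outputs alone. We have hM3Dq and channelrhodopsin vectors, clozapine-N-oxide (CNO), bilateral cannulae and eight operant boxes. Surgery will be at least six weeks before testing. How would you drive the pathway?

People usually fret about expression reaching distant axons, but six weeks should be ample.

Your need for selectivity invites infusing CNO onto hM3Dq-bearing terminals, which means trusting a tool outside the location where its action was established. Anything that works through a cell's own signalling depends on what is available locally. Excitation of thalamic cell bodies therefore promises nothing about release in the accumbens, and you might credit a change in seeking to a pathway you had actually weakened.

Terminal hM3Dq can reduce evoked transmission, by roughly a third in slices of the rat ventromedial prefrontal input to basolateral amygdala. The cause is unknown and findings differ between labs, so test your own synapse.

Co-express both vectors, with channelrhodopsin-only mice as controls. In accumbens slices, record light-evoked currents near 100 pA for five stable minutes, then add 10 μM CNO. Choose local infusion only if you see a receptor-dependent increase. Otherwise, consider stimulating the terminals optically, validating that too and checking for recruitment of collaterals.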